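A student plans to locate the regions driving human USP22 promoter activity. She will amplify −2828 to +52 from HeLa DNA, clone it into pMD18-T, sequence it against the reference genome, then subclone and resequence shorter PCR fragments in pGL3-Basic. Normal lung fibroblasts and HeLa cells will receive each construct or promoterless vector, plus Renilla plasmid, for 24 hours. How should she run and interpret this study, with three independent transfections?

Let's start with what we are copying: about 2.9 kb. Over 30 cycles, Taq could introduce a few errors per clone, whereas a proofreading enzyme gives roughly 0.1 or fewer, so we use the latter and A-tail for pMD18-T. Could HeLa itself make the clone unrepresentative? We expect roughly three ordinary polymorphisms in this length, and far fewer than one tumour mutation. Sequencing against the reference, then resequencing each subclone, exposes all of these, so hidden changes are no real threat.

Next, we compare delivery. Fibroblasts may transfect several to ten times less efficiently than HeLa, but Renilla corrects for that, provided both signals clear background. Twenty-four hours is ample, since firefly luciferase turns over within hours.

So we run it as planned, using equimolar constructs, constant total DNA and roughly 20-fold less Renilla plasmid. We divide firefly by Renilla, express this as fold over pGL3-Basic within each cell type, and report the mean and spread of the three transfections. A drop on deletion marks an activating region, a rise marks a repressive one, and the shortest strongly active fragment approximates the core promoter. Between cell types, we compare profile shapes, since the Renilla promoter's strength can differ.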